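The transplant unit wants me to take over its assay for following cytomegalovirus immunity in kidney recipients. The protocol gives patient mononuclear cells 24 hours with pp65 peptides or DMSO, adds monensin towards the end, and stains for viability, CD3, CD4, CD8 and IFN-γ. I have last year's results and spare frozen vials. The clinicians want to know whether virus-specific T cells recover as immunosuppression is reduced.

Before trusting a rising curve, I need to know which cells are rising. In day-long cultures, IFN-γ from true responders can provoke MAIT, γδ and NK cells into making their own, sometimes until they form the bulk of producers. The evidence concerns spike peptides after vaccination. For pp65 in immunosuppressed patients it is plausible, but I must check it.

The present panel removes only the NK cells. DMSO wells lack the initiating response, so subtraction leaves the other bystanders counted, and a CD69 stain would label them along with the real responders. Last year's values may therefore be too high.

I'll order TCRγδ, Vα7.2 and CD161 antibodies. Within live, single CD3+ cells, I'll gate out TCRγδ+ events and the Vα7.2+CD161-high MAIT cluster ahead of the CD4/CD8 split. Each result becomes IFN-γ+ cells over their conventional parent, minus DMSO treated alike.

Using spare vials from several patients, I'll run eight and 24 hours side by side and trace the IFN-γ+ events to their lineages. If eight hours gives a clear conventional response, I'll propose it as our routine.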